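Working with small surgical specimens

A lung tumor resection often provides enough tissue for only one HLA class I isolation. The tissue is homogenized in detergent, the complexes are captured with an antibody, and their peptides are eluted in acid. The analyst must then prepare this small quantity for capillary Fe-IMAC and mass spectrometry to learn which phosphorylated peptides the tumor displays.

Conventional C18 desalting can sacrifice hydrophilic peptides yet pass along detergents and polymers that weaken ionization. Use a hydrophilic interaction (HILIC) tip instead. Load and wash polyhydroxyethyl aspartamide resin in 90% acetonitrile containing 20 mM ammonium formate (pH 3), then release the peptides with 50% acetonitrile/0.2% acetic acid.

Keep the capillary open by digesting DNA during homogenization with 100 U/mL Benzonase and 2 mM MgCl₂. After cleanup and drying, esterify twice in anhydrous 3 M methanolic HCl under a fume hood, allowing only 15 minutes each time to limit side reactions.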